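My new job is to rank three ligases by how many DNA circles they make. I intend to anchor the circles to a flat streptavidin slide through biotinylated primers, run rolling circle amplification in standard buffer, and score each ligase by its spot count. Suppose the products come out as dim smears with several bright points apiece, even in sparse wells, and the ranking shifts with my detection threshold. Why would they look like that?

A single product can spread that way in standard buffer, as is known for one flat streptavidin surface, so I could be dropping some and counting others twice. The reason isn't settled. Including 15% PEG 4000 during amplification can restore roughly one bright, round spot per captured circle, perhaps by reducing sticking, condensing the DNA or helping the polymerase bind. Compaction oligonucleotides shrink products but can leave far fewer spots. I'll compare wells with and without PEG on my coating, calibrate against independently measured capture, and only then rank the ligases.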